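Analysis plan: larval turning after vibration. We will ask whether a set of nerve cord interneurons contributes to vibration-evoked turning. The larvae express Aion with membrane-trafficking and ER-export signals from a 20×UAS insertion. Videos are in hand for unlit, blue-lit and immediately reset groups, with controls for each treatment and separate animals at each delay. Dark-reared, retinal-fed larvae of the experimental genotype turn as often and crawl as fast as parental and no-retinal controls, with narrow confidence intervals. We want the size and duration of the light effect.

We will analyse the existing line in the standard way. Strong expression of a trafficking-enhanced silencer can impair behaviour before activation, and that would call for excluding light leaks and using a weaker vector. Here the unlit, retinal-fed animals already match their controls with this driver and assay. They provide a valid reference, so no replacement line is needed.

The outcome will be whether each larva turns, scored blind to group. We will fit a logistic model with genotype, light treatment and their interaction, including a random effect for the test plate. The primary contrast will be the difference between blue-lit and unlit experimental larvae, relative to the same difference in controls. We will report turning probabilities and their differences with 95% confidence intervals.

Each delay will be estimated separately, because behavioural recovery need not track channel closure exactly. Reversibility will be assessed by comparing reset larvae with unlit larvae. A clear partial reduction that disappears after reset will support a contribution from these neurons, and complete loss of turning will not be required.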